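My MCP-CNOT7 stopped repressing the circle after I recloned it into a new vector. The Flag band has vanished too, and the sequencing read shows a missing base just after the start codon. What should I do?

Repair or replace the clone. A missing base just after the start codon shifts the reading frame, which explains both the lost Flag band and the lost repression.

1. Check the chromatogram. Clean peaks around the deletion make it convincing. If it falls in the messy first 30 to 50 bases, resequence from further upstream.
2. Sequence three or four other colonies, which is often the quickest fix. Deletions here commonly come from an imperfect primer molecule or assembly junction, so siblings may be fine.
3. If they all share it, inspect your primer order and plasmid map for a design error. Restore the base by site-directed mutagenesis, or reclone from the working plasmid with a corrected primer and a high-fidelity polymerase.
4. Sequence the whole repaired plasmid, checking the Kozak context and that Flag, MCP and CNOT7 are in one frame. If you deliver the fusion as mRNA, make a fresh template and transcript too.
5. Transfect the old and repaired constructs side by side, with MCP alone as the negative control. Blot for Flag at 24 to 48 hours and read the reporter at your usual time.

If a correct clone still gives no band, check that the new promoter suits your cells, or move the intact cassette back. Meanwhile, the original construct can keep your experiments going.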